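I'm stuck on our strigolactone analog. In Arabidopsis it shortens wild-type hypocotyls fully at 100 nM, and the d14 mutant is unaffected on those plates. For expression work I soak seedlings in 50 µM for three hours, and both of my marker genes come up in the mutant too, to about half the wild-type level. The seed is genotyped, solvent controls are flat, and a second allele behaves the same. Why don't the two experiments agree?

The likeliest reason is dose. Your soak uses 500 times the concentration that already saturates the hypocotyl response, so the analog can reach targets it never touches on plates. With two alleles and clean solvent controls, I'd believe both results: it's D14-selective at 100 nM and loses that selectivity by 50 µM.

There are three explanations worth considering, in this order:

1. The analog activates KAI2, the D14 paralog that also signals through MAX2 and shares some markers, including DLK2. This is especially plausible with a racemic preparation, as with rac-GR24. The response would disappear in d14 kai2 and max2, and a lower dose or the purified active stereoisomer should fix it.
2. The high concentration causes general chemical stress, through the compound, a breakdown product or an impurity. Induction would then persist in max2. Lower the dose and make the solution fresh in medium near pH 5.7, since many strigolactones hydrolyze faster in alkaline conditions.
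3. Your markers report a D14-independent response that doesn't affect hypocotyl length. Suspect this if the mutant still responds at 100 nM, and add a better-established D14 readout such as BRC1, SMXL6 or SMXL7.

The quickest test is to repeat the three-hour soak in wild type and d14 at 0, 0.01, 0.1, 1, 10 and 50 µM, with three biological replicates and constant solvent. Add max2 or d14 kai2 at 0, 1 and 50 µM if you have seed, but don't wait for it. Compare each genotype with its own solvent control and inspect the baseline values too, because these mutants can start with lower marker expression.

Then use the lowest dose that clearly induces wild type and leaves d14 flat, probably 0.1 to 1 µM. A short soak may need somewhat more than days on a plate. Letting seedlings settle in liquid medium overnight beforehand reduces handling noise. If the signal is still weak, extend to six hours, or harvest directly from your 100 nM plates, where you already have evidence of selectivity.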